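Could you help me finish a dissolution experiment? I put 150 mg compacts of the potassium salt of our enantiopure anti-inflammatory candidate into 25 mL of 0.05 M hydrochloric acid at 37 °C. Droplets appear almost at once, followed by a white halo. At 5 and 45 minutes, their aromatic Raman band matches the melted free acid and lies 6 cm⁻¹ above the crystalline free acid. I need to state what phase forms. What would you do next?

I would look directly for crystals, because a polymorph missing from your references could give that band and still look like droplets. Sample the compact, halo and cloudy liquid separately at 2, 10, 20 and 45 minutes. Image them immediately, wet, by second harmonic generation, which reveals noncentrosymmetric crystals such as enantiopure ones. Rotate the polarization, confirm narrow emission at half the excitation wavelength, and overlay Raman maps to exclude residual salt. Follow up positives by diffraction. Reserve "amorphous" for samples that show no order and match the melt across the spectrum.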